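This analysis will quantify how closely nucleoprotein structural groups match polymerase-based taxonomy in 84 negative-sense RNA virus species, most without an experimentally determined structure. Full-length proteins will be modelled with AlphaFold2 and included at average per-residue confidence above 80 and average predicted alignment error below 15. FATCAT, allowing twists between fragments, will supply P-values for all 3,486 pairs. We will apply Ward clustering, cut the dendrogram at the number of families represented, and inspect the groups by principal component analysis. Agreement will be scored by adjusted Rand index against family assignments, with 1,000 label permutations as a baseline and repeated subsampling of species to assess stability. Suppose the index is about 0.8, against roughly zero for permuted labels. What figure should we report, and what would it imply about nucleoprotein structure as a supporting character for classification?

We will report an adjusted Rand index of about 0.8, with its subsampling range and the number of species passing the model filters. This would indicate strong agreement with polymerase-based families and support nucleoprotein structure as an additional character for classification. If no permutation reaches the observed value, the permutation P-value is about 0.001. The index is already corrected for chance, so it needs no further adjustment, and it is not the percentage of species correctly assigned.

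Reliance on predicted structures could matter if modelling errors created the groups. However, AlphaFold2 is not given family labels, and the homologous sequences it uses are nucleoproteins, so the signal comes from a different gene than the one defining the taxonomy. The confidence filters remove poor models, while FATCAT's twists accommodate uncertain domain orientations. Remaining errors are more likely to blur groups than to produce agreement this strong.

Nucleoprotein structure would therefore be useful corroboration for family placement, and we will list the discordant species to show where the two characters diverge.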